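PCR screening is meant to find fruit flies in which a departing transposon has damaged a gene. Lines with normal-sized products are discarded. Yet such a line can lack detectable protein, possibly because of a tiny regulatory lesion farther away. Insisting on the usual sign of success loses the cases that succeed without it.

**Exercise**

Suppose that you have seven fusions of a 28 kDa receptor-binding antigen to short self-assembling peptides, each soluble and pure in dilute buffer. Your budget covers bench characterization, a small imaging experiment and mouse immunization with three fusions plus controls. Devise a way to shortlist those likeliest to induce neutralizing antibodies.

**Solution**

Any shortlist based on an outward sign risks missing candidates that have the function alone. Particle size corresponds to the PCR band, and immunogenicity to loss of the protein. Requiring particles could therefore undercount useful fusions. Every fly line can be stained for protein, but mice are limited, so we need hints.

A fusion that appears monomeric by dynamic and multi-angle light scattering can still greatly outperform unfused antigen, so set no size threshold. Look for slightly slower receptor dissociation. Inject comparably labelled fusion and unfused antigen into opposite footpads, and image the draining nodes for at least 72 hours, since a 24-hour reading can reverse the ranking. Neither hint is validated, so keep an apparent monomer among the three and let matched immunizations decide.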